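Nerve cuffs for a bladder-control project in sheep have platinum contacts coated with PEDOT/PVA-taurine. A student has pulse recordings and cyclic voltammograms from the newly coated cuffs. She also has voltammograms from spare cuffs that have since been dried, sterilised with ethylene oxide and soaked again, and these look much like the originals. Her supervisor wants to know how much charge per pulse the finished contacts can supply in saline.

A coating can keep its charge storage capacity while losing some of its ability to inject charge in short pulses.

Question 1. Do her existing data answer the supervisor?

They do not. Voltammograms measure storage, and her pulse recordings predate drying and sterilisation, which probably lowered the injection limit.

Question 2. What should she measure?

She should pulse the sterilised, aerated and fully rehydrated spares with her original charge-balanced biphasic waveform. She increases the current until the voltage ending the cathodic phase, minus the immediate access voltage, equals −0.6 V against Ag/AgCl. Current times phase width gives charge per phase, and dividing by geometric area gives the injection limit. The mean across each cuff's contacts becomes its pre-implant baseline.

Question 3. Could she apply a standard discount instead?

No such factor is established, and the evidence supports only a likely decline. She should calculate each cuff's after-to-before ratio and use drying-only controls to examine the cause. Safe settings on the nerve still require checking polarisation after surgery at the intended pulse width.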